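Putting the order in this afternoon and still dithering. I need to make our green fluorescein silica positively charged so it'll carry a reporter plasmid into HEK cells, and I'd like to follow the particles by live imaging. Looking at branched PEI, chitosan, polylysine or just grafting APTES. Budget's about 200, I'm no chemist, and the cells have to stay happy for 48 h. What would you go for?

I'd buy branched PEI, 25 kDa. It sticks to silica on simple mixing, binds DNA and helps it escape endosomes, which the other three do less well. A small bottle should fit comfortably within your budget. Its main drawback is toxicity, much of which comes from free polymer that you can wash away.

For a first attempt:

- Make PEI at 2 mg/mL in water and adjust to about pH 7 with HCl. Drip in an equal volume of sonicated particles at 2 mg/mL while stirring, and mix for an hour in the dark.
- Spin and wash three times with sterile water. If you can measure zeta potential, look for about +30 mV.
- Mix particles and plasmid at 10:1, 20:1 and 40:1 by weight in serum-free medium for 20 minutes, using 0.5 µg DNA per well of a 24-well plate. On an agarose gel, fully bound DNA stays in the well.
- Add to cells at about 70% confluence, change gently to fresh complete medium after four hours, and check expression at 24 and 48 hours. Include untreated cells and a positive control of 1 µg PEI with the DNA alone.

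If the cells round up, lower the dose first. The fallback is 10 kDa branched PEI, which is gentler, though sometimes less efficient, and worth adding to the order if the money stretches. APTES is better when you need a covalently attached charge, but takes more chemistry and usually transfects poorly. Polylysine binds DNA well but tends to leave it in endosomes, and chitosan is gentle but loses most of its charge at culture pH.

Before ordering, make sure your reporter is red, such as mCherry, because GFP would be hard to distinguish from your particles. Fluorescein also bleaches quickly and dims in acidic endosomes, so image with low light and don't take fading to mean that the particles have gone. If your silica is mesoporous, PEI itself may dim it severalfold or more by changing the dye's surroundings, so image coated and bare particles at the same settings before using cells. If they're too faint, try 2 by 2 camera binning or less PEI, rechecking DNA binding.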